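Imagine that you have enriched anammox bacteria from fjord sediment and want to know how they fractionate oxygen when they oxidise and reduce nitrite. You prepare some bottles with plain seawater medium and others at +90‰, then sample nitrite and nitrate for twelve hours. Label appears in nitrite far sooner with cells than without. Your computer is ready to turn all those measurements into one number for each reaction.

Before you let it, ask whether an enzyme's isotope effect should depend on how much label you added. Of course it shouldn't. Yet your estimate can. These cells are swapping oxygen quickly between nitrite and water, and whatever your model misses about that swapping gets amplified in heavy water. The fit can compensate by adjusting the isotope effects. That explanation is still unconfirmed, but you can test for the symptom yourself.

Make a ladder of waters: plain, +25, +55 and +110‰, three bottles each, sharing every cell batch across the rungs. Give each bottle its own fit. Now put water δ¹⁸O on the horizontal axis and each parameter on the vertical.

You may hope that the combined nitrate effect, two-thirds oxidation plus one-third water incorporation, escapes because it is better determined. Plot it anyway. It can move by several per mil, enough to change sign.

Only flat plots justify pooling. If a slope survives refitting at several fixed exchange rates, it belongs in your reported model uncertainty. Your original joint fit would have hidden it.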